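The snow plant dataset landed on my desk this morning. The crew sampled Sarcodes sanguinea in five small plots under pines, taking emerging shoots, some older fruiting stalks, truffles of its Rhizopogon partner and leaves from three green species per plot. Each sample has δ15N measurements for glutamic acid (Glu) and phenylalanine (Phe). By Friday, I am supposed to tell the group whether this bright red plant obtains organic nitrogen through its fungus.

Phenylalanine does not keep the fungal δ15N in plants like this one. I should anticipate a jump on the order of 10–20‰, while Glu carries over almost intact. Subtracting Phe from Glu would thus erase the evidence and make snow plant appear self-feeding.

My worksheet needs a column for each compound, containing ε = snow plant − average of the same plot's green species. With an ectomycorrhizal partner, something around 15‰ in each would be plausible, but my test is whether both rise well clear of the variation among those neighbours.

Next comes snow plant minus truffle. Only in this comparison must Phe outstrip Glu. Few plant–fungus pairs underpin that expectation, so I will see whether it holds plot by plot, and verify that the truffles give about 2–3 in (Glu − Phe + 8.4)/7.6 + 1.

I will analyse the fruiting stalks separately, since lignified tissue may run a few per mil higher. If both comparisons agree, Friday's answer is that fungal organic nitrogen uptake is supported, with the degree of dependence still unknown.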